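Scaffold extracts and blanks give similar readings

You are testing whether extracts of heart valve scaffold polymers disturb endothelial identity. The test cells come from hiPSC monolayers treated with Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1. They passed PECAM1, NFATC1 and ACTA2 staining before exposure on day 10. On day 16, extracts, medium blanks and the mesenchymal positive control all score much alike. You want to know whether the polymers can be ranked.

Readings can converge when the blanks become mesenchymal on their own, leaving little room for an extract to show an effect. The likely source is the BMP4 and TGFβ1 used in specification, since both promote that change. Low ACTA2 before exposure does not exclude it.

Compare day-16 blanks with day-10 cells. If PECAM1 and nuclear NFATC1 have faded, do not rank the polymers. Rederive the cells by plating day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165 as the sole specification factor. Add 10 µM Y27632 for the first day and feed on alternate days. Maintain that VEGF dose in blanks and extract wells through day 16. For the positive control, substitute 100 ng/mL FGF2 and 50 ng/mL TGFβ1 from day 10.

Accept the run when endpoint blanks remain cobblestoned, keep both markers and show no marked rise in COL1A1, POSTN, CDH2 or TWIST1. This remedy rests on a single line, and findings elsewhere are mixed, including when drift begins. Follow your own blanks over time before testing more material.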